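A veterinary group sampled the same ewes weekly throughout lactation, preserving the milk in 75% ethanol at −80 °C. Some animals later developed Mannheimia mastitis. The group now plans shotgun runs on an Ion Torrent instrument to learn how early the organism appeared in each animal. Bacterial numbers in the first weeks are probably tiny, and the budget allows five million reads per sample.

Question 1: Which preparation should the group try first, and why?

Answer: It should try host depletion. On any sequencer, total milk DNA typically gives over 95% host reads, so early infections could look negative. Although ethanol damages membranes, enough bacterial DNA can survive the nuclease for enrichment to work.

Question 2: How should a stored sample be processed?

Answer: Thaw and mix 4 mL, representing 1 mL of milk. Spin at 16,000 × g, discard the supernatant completely and take up the pellet in 200 µL of PBS. Follow HostZERO, finishing host removal before beating for 3 minutes at 50 Hz in a precooled mill. Choose a library preparation that accepts little DNA.

Question 3: What would justify processing the whole series this way?

Answer: Evidence after ethanol storage covers only one species and kit, so a pilot is needed. Run split samples with and without depletion, plus unspiked milk, milk spiked before preservation and kit blanks. Proceed if Mannheimia reads per million increase and clearly exceed background. Multiply that rate by five to predict reads per sample. A rise in Pseudomonadaceae alone proves nothing, since reagents can supply their DNA.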